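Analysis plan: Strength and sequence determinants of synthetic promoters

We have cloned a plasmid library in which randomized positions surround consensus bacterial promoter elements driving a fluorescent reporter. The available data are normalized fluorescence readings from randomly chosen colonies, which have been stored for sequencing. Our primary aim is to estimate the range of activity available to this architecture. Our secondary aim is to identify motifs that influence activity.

Both aims depend on whether colonies represent the library. Near-optimal designs can lose most variants during cloning, which larger samples cannot correct. Because this is documented for only one construct and host, we will measure it directly.

We will assemble the main library, a suboptimal-spacer control and a promoterless control in replicate, using equal DNA and shared competent cells. Survival will be calculated as main-library yield over control yield. Several dozen sequences per library will provide motif frequencies for comparison with the promoterless baseline and with chance (1/4^k for k fixed-position bases).

If yield and composition match the controls, standard sampling statistics will apply. A deficit exceeding replicate variation, or enrichment beyond synthesis bias, will flag selection. We will then report our highest recoverable activity as a lower bound. Enriched motifs may dampen transcription, so each will be fixed in a randomized background and assayed.

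We will assess protein burden by rebuilding with weaker translation, using our best promoter as a reference. An unmoved ceiling will not establish a maximum, since transcription itself may be harmful.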